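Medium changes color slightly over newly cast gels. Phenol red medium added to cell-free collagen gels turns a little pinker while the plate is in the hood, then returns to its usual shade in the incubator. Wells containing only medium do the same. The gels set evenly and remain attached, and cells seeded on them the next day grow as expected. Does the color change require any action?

No action is needed. Bicarbonate-buffered medium loses carbon dioxide in room air, so its pH rises and the phenol red turns pinker. Back in the incubator, it takes up carbon dioxide and the color returns. Your medium-only wells do the same, which shows that the collagen isn't responsible, and the even setting and normal growth confirm that the gels are fine.

Carry on as you are, keeping hood time reasonably short once cells are on the gels. If you later need plates out for more than about half an hour, such as for imaging, 10 to 25 mM HEPES will limit the drift.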